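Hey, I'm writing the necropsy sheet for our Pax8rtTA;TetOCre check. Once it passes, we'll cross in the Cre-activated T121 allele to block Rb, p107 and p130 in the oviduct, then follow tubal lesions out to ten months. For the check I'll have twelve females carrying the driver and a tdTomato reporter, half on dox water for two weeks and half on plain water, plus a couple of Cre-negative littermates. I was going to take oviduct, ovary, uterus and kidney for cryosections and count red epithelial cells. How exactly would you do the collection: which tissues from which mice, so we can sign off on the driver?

The four listed tissues tell me whether the driver reaches the oviduct and its neighbours. But signing off also means believing that these mice can live for ten months with T121 permanently switched on wherever Cre has acted, so I need to think about where a little stray recombination could do a lot of harm.

Kidney is the obvious site, and it is already covered. Leak without dox is covered by the plain water group, and autofluorescence by the Cre-negative littermates. This driver can also label some periportal hepatocytes, and native Pax8 is expressed in thyroid, but I would expect scattered Rb family inhibition in either to cause slower trouble, if any.

The thymus worries me more. Its epithelium arises from pharyngeal endoderm, near the thyroid, and medullary cells express many otherwise tissue-restricted genes. The Rb family also restrains thymic epithelial growth, and releasing that brake can enlarge the whole organ until it compresses the lungs. A small labelled population would be harmless in a reporter mouse, yet could kill T121 mice before tubal lesions mature. I can't be sure the driver is active there, but the risk is credible and the current sheet would miss it.

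I would therefore collect oviduct, ovary, uterus, kidney and thymus from all fourteen mice, about a week after dox ends. I'd fix in paraformaldehyde, cryoprotect in sucrose, and count at several levels, scoring distal and proximal oviduct separately. I'd costain the thymus for pan-keratin, since sparse red epithelium is easily overlooked among thymocytes.

I'd sign off if tubal labelling is strong and dox-dependent and the thymic epithelium is negative. If it is reproducibly red, I would hold the ten-month cohort and move to a more restricted driver, such as one based on Ovgp1.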